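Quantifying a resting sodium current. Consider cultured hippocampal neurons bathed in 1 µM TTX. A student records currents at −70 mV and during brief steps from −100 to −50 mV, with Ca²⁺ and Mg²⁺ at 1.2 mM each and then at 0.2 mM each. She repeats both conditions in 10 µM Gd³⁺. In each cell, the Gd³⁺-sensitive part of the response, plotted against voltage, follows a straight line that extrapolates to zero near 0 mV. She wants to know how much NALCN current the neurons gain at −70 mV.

The usual approach is to read the Gd³⁺-sensitive response at the holding potential. It falls short when low divalents also recruit a voltage-dependent outward current that Gd³⁺ blocks, as limited evidence suggests can happen in neocortical neurons. That current cancels part of NALCN's inward current near rest, bends the current-voltage plot, and pulls its reversal well below 0 mV. One must then estimate NALCN near −100 mV and scale it to rest by driving force.

This student's plots are straight and point to 0 mV, as expected of a nonselective cation leak acting alone. She can therefore measure directly at rest, as follows.

1. For each cell, average the steady current at −70 mV in each of the four solutions. Use records without leak subtraction, which would remove the signal of interest. All four must contain TTX, because low divalents shift sodium channel window current toward rest.
2. Subtract the current in normal divalents from that in low divalents to obtain the total response.
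3. Make the same subtraction for the two Gd³⁺ solutions to obtain the part that resists block.
4. Take the difference: D(−70) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. A negative value means that the cell gained inward current.
5. Report the mean and confidence interval across cells, and show the current-voltage plot alongside them. Divide each cell's value by its capacitance if current density is wanted.

Scaling from a more negative voltage would add nothing here, since the value at rest already lies on the same line. The remaining limit is pharmacological. Gd³⁺ blocks other channels too, so she should describe the result as a Gd³⁺-sensitive current consistent with NALCN. Firm attribution requires knockout or knockdown.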